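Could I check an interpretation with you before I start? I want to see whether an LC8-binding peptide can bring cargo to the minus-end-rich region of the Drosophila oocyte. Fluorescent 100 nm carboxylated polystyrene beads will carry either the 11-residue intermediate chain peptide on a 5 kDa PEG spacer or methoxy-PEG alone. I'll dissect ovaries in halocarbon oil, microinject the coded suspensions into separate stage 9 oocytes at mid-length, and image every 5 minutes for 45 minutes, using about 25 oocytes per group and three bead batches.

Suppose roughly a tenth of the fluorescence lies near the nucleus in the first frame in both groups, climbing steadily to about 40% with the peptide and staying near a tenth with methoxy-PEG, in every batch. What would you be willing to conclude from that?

If I imagine this result turning out to mislead me, my first suspect is the injection, since a needle angled forwards or a surge of fluid could push beads towards the nucleus. But that displacement would be over within seconds and would show in the first frame, where both groups sit at a tenth. Slower flow from the wound should carry methoxy-PEG beads too. To produce a steady fourfold rise, placement would have to differ consistently between coded suspensions across three batches, which I find very unlikely.

What could the methoxy-PEG control miss? It cannot tell me how the peptide acts. Peptide beads might wander by diffusion and the slow streaming of stage 9, then stick near the nucleus, instead of riding motors there. The peptide also occupies the LC8 groove that binds dynein's own intermediate chain, so I would not assume a simple bridge to the motor. Frames five minutes apart won't resolve individual runs. Still, general stickiness should mostly hold beads near the injection site, and gathering another 30% of the signal at the nucleus requires something selective for that region. Local capture would change my explanation, but the peptide would still be localising cargo. Since the nucleus lies at the anterodorsal corner at this stage, where minus ends are enriched, it is a reasonable landmark.

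I would therefore conclude that attaching the peptide makes 100 nm cargo accumulate in the minus-end-rich region around the nucleus, from about 10% to 40% in 45 minutes, which answers your question. I would describe that as consistent with dynein-driven transport. Claiming that mechanism outright would take a non-binding peptide mutant and dynein inhibition or fast tracking, but you can run the experiment as planned for the delivery claim.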